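Pale cells in a pectin stain, a botanist would assume, contain little pectin. But gently detached Arabidopsis leaf hairs that are pale after five minutes turn purple within an hour. Being undamaged, they probably let the dye in slowly.

Chemists can be similarly misled by coarse cellulose, which yields too little glucose after a standard acid treatment, probably because acid creeps slowly into its dense particles. In each case, a low reading seems to reflect how hard the sample is to enter.

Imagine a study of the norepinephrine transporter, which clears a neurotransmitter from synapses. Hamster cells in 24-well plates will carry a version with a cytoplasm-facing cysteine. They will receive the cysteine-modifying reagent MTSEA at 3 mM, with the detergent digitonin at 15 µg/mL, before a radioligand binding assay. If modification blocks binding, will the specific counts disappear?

This chemical also has a boundary to pass, and whatever it misses will count as unaffected. With the cell membrane in place of the hair's surface or packed cellulose, we should suspect that counts will linger, making a decisive modification look mild. Whether they do here needs testing.

The serotonin transporter in human cells gives reason for caution: millimolar MTSEA, though nominally permeant, inhibits it only partly when permeabilisation is inadequate. Waiting longer, as the botanist does, is no assured cure. Instead, test digitonin from zero to over 25 µg/mL across a range of MTSEA concentrations. Inhibition that grows with detergent would reveal limited access. Normalise to detergent-only wells, verify that their specific binding survives, and use the lowest dose beyond which inhibition stops growing.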